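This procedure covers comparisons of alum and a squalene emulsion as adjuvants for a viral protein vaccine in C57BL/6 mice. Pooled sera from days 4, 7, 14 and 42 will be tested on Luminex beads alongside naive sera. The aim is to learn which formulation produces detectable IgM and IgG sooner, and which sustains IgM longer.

1. Heat sera once at 56°C for 30 minutes. Otherwise, complement lowers mouse bead signals roughly two- to tenfold at 1:20, hiding weak IgM while strong controls remain positive.
2. Test at 1:20. Diluting unheated serum recovers abundant IgG but misses weak IgM.
3. Set separate IgM and IgG cutoffs from identically treated negatives, because heating raises both.
4. Run weak bleeds and negatives the usual way on the same plate and compare separation, because findings differ across labs.
5. Rank the adjuvants using the heated readings.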